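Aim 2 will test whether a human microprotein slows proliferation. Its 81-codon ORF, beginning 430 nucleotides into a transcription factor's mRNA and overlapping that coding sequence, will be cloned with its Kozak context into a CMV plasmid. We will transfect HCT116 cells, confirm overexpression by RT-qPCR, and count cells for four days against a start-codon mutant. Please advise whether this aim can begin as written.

Review: The design assumes that an excised element keeps the activity it had in place. When some of that activity depends on neighbouring sequence, an intended treatment may never be delivered. Here the ORF loses its upstream region, and only RNA is checked. Both test and control cells could contain plentiful transcript and almost no added microprotein, and their matching growth curves would be misread as lack of function.

Kozak context alone does not always stop ribosomes scanning past an internal ORF. Native sequence farther upstream can increase output even when it introduces competing AUGs, although the evidence is slim and no mechanism is established.

Please add a preliminary immunoblot, with mRNA measurements, comparing the proposed plasmid against the complete native leader and an AUG-free version of that leader. Use DNA transfection in HCT116, because the gain can be smaller with mRNA and run the opposite way in extracts. Try the AUG-free version first for yield, and begin counting once a construct gives a clear band that its matched start-codon mutant lacks.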